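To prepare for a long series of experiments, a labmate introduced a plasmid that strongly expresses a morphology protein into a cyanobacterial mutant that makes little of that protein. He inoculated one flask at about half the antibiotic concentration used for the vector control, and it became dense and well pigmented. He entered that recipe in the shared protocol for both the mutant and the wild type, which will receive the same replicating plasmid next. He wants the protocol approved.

I would hold approval until the strain has been subcultured several times. When a plasmid supplies a protein that is harmful in excess, a first culture can flourish at around four times the dose it can endure, then lyse a few transfers later. Selection for higher copy number is the likely, though unproven, cause. The lasting dose may be near a tenth of the control's, which for kanamycin often means a few µg/ml.

He should immediately start a culture at one fifteenth of the control dose. He should then halve the control dose five times in succession and passage cells repeatedly at every level, centrifuging a sample at each transfer. Blue or pink pigment in the supernatant means lysis and disqualifies that level.

The wild type needs its own series, since it already makes the protein and may tolerate less. Plasmid-free cells will show whether the low levels still select. Where they do not, he should work from young cultures and check for the plasmid often. I will sign once each host grows stably, keeps the plasmid, and shows more protein by immunoblot than its vector control in identical medium.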